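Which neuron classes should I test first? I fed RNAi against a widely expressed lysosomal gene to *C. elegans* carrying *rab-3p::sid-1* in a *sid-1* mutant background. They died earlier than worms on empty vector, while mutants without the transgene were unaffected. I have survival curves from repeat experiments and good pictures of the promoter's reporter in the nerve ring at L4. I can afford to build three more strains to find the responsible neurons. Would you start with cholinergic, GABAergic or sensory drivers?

**Best answer:** Hold off, because the responsible cells might be intestinal. Transgenes driven by *rab-3* can turn on in the gut from about day 5 of adulthood, and *rab-3p::sid-1* worms can respond to intestinal RNAi. Your L4 pictures come too early to show this, and your control lacks the very transgene that would leak. So far, your curves implicate neurons, intestine or both.

The evidence comes from few lines, and leakage is not a proven cause of lifespan changes, so check your own strain. Image the reporter on adult days 1, 5 and 10 beside nontransgenic worms of equal age. Feed *elt-2*, *bli-3* and *unc-112* RNAi to test gut, hypodermis and muscle, including RNAi-competent and unrescued controls. Most importantly, measure silencing of a fluorescent reporter in neurons and gut in old adults, since developmental phenotypes can miss a late leak.

Spend your first strain on intestinal knockdown with *nhx-2p::rde-1* rescue. Similar shortening means the gut could explain your result, although neurons might contribute. Unchanged survival despite verified knockdown would make your neuron survey a much better investment.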